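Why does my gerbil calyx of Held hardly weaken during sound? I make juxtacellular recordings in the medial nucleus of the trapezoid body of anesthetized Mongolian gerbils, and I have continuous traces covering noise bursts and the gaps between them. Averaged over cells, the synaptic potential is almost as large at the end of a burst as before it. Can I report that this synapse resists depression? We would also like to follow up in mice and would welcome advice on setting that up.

Traces like yours come from a synapse that is already working before the sound begins. Spontaneous spikes use up vesicles, so the baseline may itself be depressed. With a fraction f depleted per spike and a recovery time constant τ:

evoked strength / baseline strength ≈ (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate).

Fast spontaneous firing brings this close to one even at a synapse that depresses readily. Your average therefore cannot establish resistance. Here is what to do.

1. Count spikes in silence to get each cell's spontaneous rate, avoiding the period just after a burst.
2. Drive sustained firing with 400 ms broadband bursts at 80 dB SPL in 4 s sweeps. For recovery, add a second burst after 40–1280 ms.
3. Measure the extracellular EPSP's maximum rate of rise, since its peak runs into the spike.
4. Divide the mean over the last 50 ms of the burst by the pre-sound mean.
5. Plot that ratio against spontaneous rate, and summarize cells below and above 20 Hz separately. The quiet ones tell you most.
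6. Before comparing groups, confirm that their spontaneous and evoked rates are similar.

If depression emerges in quiet cells, pooling was hiding it. If you have no quiet cells, the question remains open. The 20 Hz boundary comes from mice, so check it against your own plot.

For the follow-up, strain is your biggest decision. Use pure C57BL/6J at 30–60 days under ketamine-xylazine, and check hearing with auditory brainstem responses. Expect a third to a half of cells to be quiet, and those to fall to roughly 60% of baseline. Avoid 129S2 × C57BL/6J hybrids, which fire about twice as fast in silence and depress very little further. The strain evidence is thin and tonic depression is only the probable cause, so run a pilot first.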